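Two amino acid substitutions make the Himar1 transposase, an enzyme that moves DNA, about fifty times more active. Bacteria carrying it with its transposon may fail to survive passaging even when its gene is repressed. A little expression probably escapes, and the resulting damage accumulates.

A splicing reporter offers a counterpart. Altering one crucial base should extinguish its fluorescence, but many transfected cells stay positive, probably because good flanking sequence and numerous plasmid copies sustain enough splicing. In each case a barrier is incomplete, and the system amplifies what gets through.

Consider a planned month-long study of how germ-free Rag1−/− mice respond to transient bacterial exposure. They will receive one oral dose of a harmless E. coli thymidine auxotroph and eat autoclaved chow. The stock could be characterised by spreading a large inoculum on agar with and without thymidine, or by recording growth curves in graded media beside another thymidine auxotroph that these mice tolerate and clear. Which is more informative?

The exposure is transient only if the engineered barrier holds, and even slight passage through a barrier grows important with repetition. Here the biosynthetic defect stands in for repression, nutrient from food or shed cells could provide the leak, and a gut without competitors could amplify it. Plating detects rare revertants but says nothing about traces of nutrient. Continuing colonisation might therefore be reported as a lasting effect of brief contact.

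This needs testing in E. coli, but there is precedent. Toxoplasma ΔompdcΔup begins dividing at about 1 µM uracil, against 32 µM for the reportedly tolerated cps1-1, and multiplies lethally in Rag1−/− mice, probably on host uracil.

Choose the growth curves, because an auxotroph need not revert to grow in a host. Wash both strains twice, test zero thymidine and a twofold series, and record where growth first exceeds the blank condition. If the candidate responds far below the reference, assume it will replicate. No safe cutoff is established, so follow with a four-week pilot, counting faecal bacteria and retesting their thymidine requirement.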